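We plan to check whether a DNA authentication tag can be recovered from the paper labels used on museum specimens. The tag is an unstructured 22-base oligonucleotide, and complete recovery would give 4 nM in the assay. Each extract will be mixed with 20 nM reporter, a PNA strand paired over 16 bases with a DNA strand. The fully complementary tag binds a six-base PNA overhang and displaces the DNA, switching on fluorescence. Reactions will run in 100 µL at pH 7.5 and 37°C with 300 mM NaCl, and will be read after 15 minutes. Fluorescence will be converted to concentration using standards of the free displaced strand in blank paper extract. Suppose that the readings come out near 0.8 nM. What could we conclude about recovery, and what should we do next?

Does 0.8 nM mean 20% recovery? The ratio is 0.8/4 = 0.20, but the standards measure released strand. That equals recovered tag only if essentially every tag has displaced a strand within 15 minutes.

Could the paper be quenching the signal? The standards are in blank extract, so that is covered. Could reporter run out, or the tag fold up? Reporter is in 20/4 = 5-fold excess, and the tag is unstructured. Six additional base pairs should also make displacement favourable at equilibrium.

But is it fast enough? With complete recovery, 20% conversion in 900 seconds would imply a rate constant of about −ln(0.8)/(900 s × 20 × 10⁻⁹ M), or 1.2 × 10⁴ per molar per second. A good six-base toehold in an all-DNA system is usually much faster, which makes completion tempting to assume. Here, however, the tag must exchange with DNA bound tightly to an uncharged PNA backbone, and the overhang may collapse or be poorly accessible. I cannot safely borrow the DNA rate, and neither the salt nor the temperature guarantees it. Substances from the paper might also slow the reaction without affecting the standards.

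Could the signal arise without any tag? Reporter leakage or incomplete quenching could contribute, and free-strand standards alone would not reveal that.

So what would I conclude? Provided the signal exceeds the reporter-only background, it indicates recoverable tag, with roughly 20% as a lower bound once that background is allowed for. It cannot distinguish poor recovery from good recovery read too early. I am confident of that ambiguity, and I think incomplete reaction is a serious possibility, though unproven.

Before changing the extraction, I would spike intact tag into blank extract at 0, 0.8 and 4 nM and follow these alongside the samples to a plateau. If the 4 nM spike also reads near 0.8 nM at 15 minutes, recovery may be nearly complete. If it already reads 4 nM, the loss is probably real.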